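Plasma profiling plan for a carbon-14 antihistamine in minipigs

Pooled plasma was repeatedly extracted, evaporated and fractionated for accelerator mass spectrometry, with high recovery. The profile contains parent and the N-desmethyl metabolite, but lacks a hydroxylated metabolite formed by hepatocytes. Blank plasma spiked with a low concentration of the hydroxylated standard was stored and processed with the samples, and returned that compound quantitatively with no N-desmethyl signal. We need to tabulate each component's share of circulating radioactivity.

The profile will be interpreted as measured. A missing peak can mislead when a fragile metabolite breaks down during preparation into another expected compound, since the label is still recovered and the chromatogram looks ordinary. Hydroxylation alongside N-demethylation would normally raise that concern. Here, however, the hydroxylated compound itself survived the same storage and workup in plasma and generated no N-desmethyl product. No additional preparation is needed.

Fractions will be corrected for background and assigned by retention time against standards. Each component's share will be calculated as 100 times its carbon-14 content divided by the total carbon-14 in the profile. Extraction and column recoveries will accompany the table, and unassigned radioactivity will have its own row.

The N-desmethyl peak will be reported at its measured value, with no allowance for a contribution from the hydroxylated compound. The hydroxylated metabolite will be reported as below the detection limit in pooled plasma. The report will state that limit and cite the spiked control in support.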